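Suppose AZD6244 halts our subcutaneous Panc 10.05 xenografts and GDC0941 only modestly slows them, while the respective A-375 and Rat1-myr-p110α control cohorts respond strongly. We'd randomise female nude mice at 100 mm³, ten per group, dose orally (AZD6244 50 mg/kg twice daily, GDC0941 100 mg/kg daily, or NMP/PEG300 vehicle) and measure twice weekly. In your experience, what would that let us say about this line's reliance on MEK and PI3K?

The obvious reading is that Panc 10.05 tumours depend strongly on MEK for growth and much less on PI3K. That would fit a KRAS-mutant pancreatic line, and ten randomised mice per group should be enough to distinguish stasis from modest slowing.

What could undo it is too little GDC0941 reaching the circulation, since an underdosed tumour looks insensitive. Might mice carrying a pancreatic cancer absorb an oral drug poorly? That would require the tumour to disturb digestion or make the animals quite ill. These are small implants under the skin, only 100 mm³ when dosing starts, and the pancreas, bile duct and gut are untouched. I see no reason for their absorption to differ much from that of mice bearing Rat1-myr-p110α tumours, where the same substantial dose works strongly. Oral AZD6244 also halts Panc 10.05 itself, which argues against any general absorption problem in these hosts, while the A-375 response confirms that the MEK regimen performs as expected.

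So the first reading holds. At doses effective against tumours driven by each pathway, Panc 10.05 xenografts are more sensitive to MEK inhibition than to PI3K inhibition. You can say that their continued growth requires MEK activity, with inhibition producing stasis, and that PI3K makes a smaller contribution, such that inhibiting it alone does not stop them growing.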